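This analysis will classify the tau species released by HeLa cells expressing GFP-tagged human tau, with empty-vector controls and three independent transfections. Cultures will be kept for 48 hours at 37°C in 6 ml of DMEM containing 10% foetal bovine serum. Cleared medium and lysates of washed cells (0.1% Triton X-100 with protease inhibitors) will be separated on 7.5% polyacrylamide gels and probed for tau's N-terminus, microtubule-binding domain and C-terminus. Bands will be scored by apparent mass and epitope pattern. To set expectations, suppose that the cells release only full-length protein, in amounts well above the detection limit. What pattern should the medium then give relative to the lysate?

SDS gels separate tau species by apparent size, while the three antibodies show which regions each species retains. Intact GFP-tau carries all three epitopes in a single band, at roughly 75–100 kDa depending on isoform and phosphorylation. Cleavage within tau produces faster bands, usually lacking one or both terminal epitopes.

Released protein will spend up to 48 hours at 37°C in serum-containing medium without the inhibitors added to the lysate, so it could be cut after leaving the cell. To make full-length release look like release of fragments alone, however, proteolysis would have to remove nearly all the intact protein, including that released in the last few hours. This is unlikely in ordinary HeLa culture. Serum proteases are largely inactive precursors or are restrained by abundant inhibitors, including alpha-1-antitrypsin and alpha-2-macroglobulin, and the starting signal is well above the detection limit. Some clipping may occur, but it should leave the full-length band readily visible.

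We will score a medium band as full-length if it aligns with the intact lysate species, reacts with all three antibodies and is absent from empty-vector medium in all three transfections. Small mobility differences with all epitopes retained will not count as cleavage, since phosphorylation and the nearby serum albumin can both affect migration. Faint lower bands will be recorded by mass and epitope pattern, without assuming that they were released in that form.

The medium should therefore show a predominant full-length GFP-tau band at essentially the same position as in the lysate, recognised by the N-terminal, microtubule-binding-domain and C-terminal antibodies alike. Its intensity will depend on the fraction released and the amount loaded, and the empty-vector lanes should have no corresponding band.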